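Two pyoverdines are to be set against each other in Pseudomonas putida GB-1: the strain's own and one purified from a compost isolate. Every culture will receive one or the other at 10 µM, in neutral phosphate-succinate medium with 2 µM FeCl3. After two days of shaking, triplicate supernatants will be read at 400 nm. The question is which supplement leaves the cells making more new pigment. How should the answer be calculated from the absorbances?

Each supernatant contains the supplied dose, D, plus whatever the cells synthesize, S. With a 1 cm path and ε = 19,000 M⁻¹ cm⁻¹, concentrations in micromolar obey

A400 = 0.019 × (D + S).

A claim of induction would rest on S − S₀, where S₀ is synthesis in an unsupplemented culture. That term is where the iron salt causes trouble. For GB-1 in this medium, S₀ is negligible with fresh 2 µM FeSO4, but so large with 2 µM FeCl3 that stimulation by the strain's own pyoverdine reads as repression.

Here, however, both groups receive 10 µM pyoverdine, and the quantity wanted is the gap between them:

(S_compost − S₀) − (S_own − S₀) = S_compost − S_own.

The baseline cancels, and comparisons among pyoverdines supplied at 10 µM hold with either salt. The equal doses cancel too, leaving

S_compost − S_own = (A_compost − A_own)/0.019.

Grow the cultures with FeCl3 as planned, divide the difference in mean absorbance by 0.019, and report that as the difference in new pigment in micromolar.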